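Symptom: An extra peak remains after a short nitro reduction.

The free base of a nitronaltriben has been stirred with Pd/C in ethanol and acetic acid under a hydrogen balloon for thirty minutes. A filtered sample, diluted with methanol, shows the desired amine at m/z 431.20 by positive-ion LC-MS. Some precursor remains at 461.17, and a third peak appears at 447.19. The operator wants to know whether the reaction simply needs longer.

Diagnosis: The reduction is incomplete. The peak 16 Da above the amine fits the hydroxylamine intermediate. In HCl buffer, a phenolic morphinan would also merit a check for chlorinated amine (+34 Da, with a 3:1 isotope pair), although evidence for that side reaction is limited. A free base in ethanol and acetic acid supplies no chlorine, so it is not a concern here.

Action: Refill the balloon, stir vigorously and sample again. Work up normally once both precursor and hydroxylamine have disappeared, keeping the filtered catalyst wet.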